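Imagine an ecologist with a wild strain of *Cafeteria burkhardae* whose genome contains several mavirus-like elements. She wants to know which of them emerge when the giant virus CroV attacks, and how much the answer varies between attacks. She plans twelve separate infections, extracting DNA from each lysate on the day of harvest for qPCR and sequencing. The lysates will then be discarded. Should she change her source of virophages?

The usual way to get these virophages is to infect the wild host and collect what comes out. As a way of replacing a stock, that has a flaw: you get a different mixture from one infection to the next. And you cannot hold on to a particular mixture by freezing the filtrate, because the thawed particles no longer infect. Someone who needs the same isolate next year lets it integrate into a host without inducible virophages of its own, then clones and freezes those cells.

But look at our ecologist's question. The variation between infections is the very thing she is measuring. Give her a clone carrying one element and you have removed her subject. She also has no stock to preserve, since every lysate ends as DNA on the day she collects it.

So how should she proceed? First, she grows twelve cultures of the wild strain to the same density, in the same medium and at the same temperature. Second, she gives each the same dose from one virophage-free CroV preparation. Alongside them she runs wild cultures without CroV, to measure background from integrated copies, and a CroV-infected host that lacks inducible virophages, to check the inoculum.

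Third, she harvests at a consistent stage, say when at least ninety percent of cells have died, and filters twice at 0.22 µm to remove the giant virus. Fourth, she extracts each filtrate separately, since pooling would average away the differences. Fifth, she identifies the elements by sequencing and quantifies them by specific qPCR, with technical replicates to distinguish assay noise from variation among flasks.

Finally, she reports how often each element appears and what share of each lysate it makes up, describing these as the elements detectably released under CroV infection.

She should keep the wild strain and run her twelve infections as planned.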